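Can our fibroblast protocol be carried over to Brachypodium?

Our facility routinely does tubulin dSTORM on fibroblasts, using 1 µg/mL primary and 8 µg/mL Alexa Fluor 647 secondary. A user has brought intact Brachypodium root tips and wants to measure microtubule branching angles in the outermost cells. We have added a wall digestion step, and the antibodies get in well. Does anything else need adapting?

The 8 µg/mL secondary stands out, because it is going into an intact root. The wall keeps microtubules largely beyond TIRF's reach, and with deeper excitation, that much label can bury them in background and simultaneous blinks.

Retain your primary concentration, but cut the secondary roughly a hundredfold, aiming for 0.04-0.1 µg/mL. Support for those values is limited and inconsistent, so bracket them with 0.02 and 0.4 µg/mL in your grass. Pick a dilution that gives distinct flashes and uninterrupted filaments, since labeling gaps would hide branch points.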